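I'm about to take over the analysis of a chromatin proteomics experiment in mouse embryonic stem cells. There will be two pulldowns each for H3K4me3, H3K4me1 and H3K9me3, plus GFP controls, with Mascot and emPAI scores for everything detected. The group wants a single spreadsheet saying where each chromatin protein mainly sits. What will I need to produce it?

The first pass is mechanical. I'll average emPAI per mark, require Mascot of 50 or more in at least one mark ChIP, and drop cytoskeletal and cytoplasmic proteins. The best average must be at least five times each GFP control and three times at least one other mark. The winner then gives promoter for H3K4me3, enhancer for H3K4me1 or heterochromatin for H3K9me3.

I can't stop there, because a list this broad is likely to include PRC2. It occupies promoters in these cells, but H3K4me1 edges ahead in its scores, and my sheet would say enhancer.

So I need two more columns: Polycomb membership and the H3K4me3/H3K4me1 ratio. Polr2a and Esrrb should separate in each replicate, or the pulldowns need attention first. Unless PRC2 plainly prefers H3K4me3, I'll take its location from ChIP-seq, or withhold the call if I can't.

There's no accepted boundary for a near tie, so I'll start from the margins of calls that ChIP-seq contradicts. Other proteins keep their clear wins, and unresolved close ones get written down as ambiguous.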